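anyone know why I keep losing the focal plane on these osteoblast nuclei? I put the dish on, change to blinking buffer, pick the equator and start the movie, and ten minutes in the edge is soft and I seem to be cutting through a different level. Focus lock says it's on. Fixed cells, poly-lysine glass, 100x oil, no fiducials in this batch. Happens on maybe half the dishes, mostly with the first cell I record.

My best bet is thermal and mechanical settling after you mount the dish and change the buffer. That fits the first cell being worst, since later ones have had time to equilibrate. Bring the buffer and dish to microscope temperature, switch the system on an hour ahead, and wait 15 to 20 minutes after the exchange before picking the equator. Clamp the dish firmly and keep it covered.

A working lock should correct most of that drift, so my second suspect is that it's on but not holding. It may have a weak reflection or be at the end of its range, and a blinking buffer rich in glycerol can weaken the reflection considerably. Engage it after the exchange, check the oil for bubbles, and confirm that the acquisition software doesn't suspend it when the movie starts.

The third possibility is that the nucleus itself moves. The lock follows the glass, so it can't see a cell lifting, swelling or shrinking in new buffer. Exchange gently and allow longer to equilibrate. If yours is an acidic buffer for DNA dyes, near pH 3.7, the sudden change can shrink even fixed nuclei within minutes, so let fresh glucose oxidase buffer acidify on the sealed dish over three to five hours instead. If cells are lifting, try fibronectin or collagen coating next batch and fix for 15 minutes in fresh 4% formaldehyde.

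To tell these apart, take a quick low-power z stack before and after ten minutes on a freshly mounted dish, including a speck of debris on the glass, and log the lock signal. If the speck and nucleus shift together, it's drift that the lock isn't correcting. If the speck stays sharp while the nucleus changes, it's the sample. If trouble starts only at full laser power, suspect heating or light leaking into the lock sensor.

You can still add fiducials to this batch by letting 100 nm beads or gold particles settle in PBS before the exchange. Until it's sorted, record in two-minute blocks and refocus between them. For existing movies, keep the frames before the edge softens, since lateral drift correction won't recover a lost plane.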